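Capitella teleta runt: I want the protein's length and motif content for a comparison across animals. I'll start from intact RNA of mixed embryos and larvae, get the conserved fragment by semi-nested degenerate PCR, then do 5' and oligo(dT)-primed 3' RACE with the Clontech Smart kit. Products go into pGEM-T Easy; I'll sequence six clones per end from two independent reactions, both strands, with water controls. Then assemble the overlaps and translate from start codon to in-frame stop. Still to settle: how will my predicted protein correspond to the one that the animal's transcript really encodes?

A comparison across animals would be misled if this sequence were truncated while the others were complete, since that error would not cancel. The main candidate is oligo(dT) priming at an internal A-rich stretch, which could remove the C-terminal VWRPY motif. However, priming within the coding region normally leaves a reading frame running into the primer, without a genuine stop and untranslated region. Priming within the 3' untranslated region leaves the protein intact. A false stop from a copying or cloning error would have to recur across clones from independent reactions, which is unlikely.

Incomplete 5' extension could similarly make an internal methionine look like the start. Intact RNA and several clones make this a small risk, and an upstream in-frame stop would settle it.

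The predicted protein should therefore match the one encoded by the transcript in both length and motif content, including the Runt domain and the true C-terminus. If the consensus has a stop followed by untranslated sequence and a poly(A) tail, the presence or absence of VWRPY can be taken as real for that transcript, although rare isoforms may go unsampled.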